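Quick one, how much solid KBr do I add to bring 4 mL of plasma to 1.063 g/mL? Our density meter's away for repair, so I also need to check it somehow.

Add 0.34 g of KBr to the 4 mL. This comes from grams = volume × (target density − starting density) / (1 − 0.312 × target density), where 0.312 mL/g is the commonly used partial specific volume of KBr. The starting density is 1.006 g/mL, that of plasma's background salt solution. Use dry KBr and dissolve it by gentle inversion to avoid foaming. You'll end up with about 4.1 mL.

You can check it with a pipette and an analytical balance. With everything at room temperature, weigh 1 mL of water five times, then do the same with your solution, using the same pipette and a prewetted tip. Divide the mean solution weight by the mean water weight and multiply by 0.998. This cancels most of the pipette's calibration error and should get you within about 0.003 g/mL.

Do that check on a blank, because plasma's proteins make it read around 1.08 g/mL when correctly adjusted. Add 0.34 g KBr to 4 mL of 0.9% saline and expect about 1.062 to 1.063 g/mL. For better precision, scale the blank up and weigh it against water in a 10 mL volumetric flask. The spare solution is handy for topping up your centrifuge tubes.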